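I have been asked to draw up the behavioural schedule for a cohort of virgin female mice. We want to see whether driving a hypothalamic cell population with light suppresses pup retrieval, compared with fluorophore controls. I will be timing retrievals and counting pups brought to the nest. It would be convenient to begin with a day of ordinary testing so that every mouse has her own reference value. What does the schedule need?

That reference day could cost me the effect. With perifornical urocortin-3 cell bodies, a virgin that first meets pups unstimulated goes on retrieving promptly when the cells are later activated, probably because she has learned to parent. I would have to check that it applies to any other population, but stimulating first is the sensible default there too.

So nobody sees a pup until the laser is ready. Tether and room habituation will be pup-free, and I won't screen for retrievers.

I can then run ON, OFF, ON, with roughly fifteen per group and a constant gap of at least 24 hours. Controls get matching light and order. I will count retrieved pups, censor the latencies of non-retrievers, and test group by session. The gap should appear mainly in the last session, as controls improve, so an unimpressive first day shouldn't put me off. Nor can I call the middle day a baseline, since it follows stimulation.

I am crossing out the reference day. The first pup encounter will be stimulated.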